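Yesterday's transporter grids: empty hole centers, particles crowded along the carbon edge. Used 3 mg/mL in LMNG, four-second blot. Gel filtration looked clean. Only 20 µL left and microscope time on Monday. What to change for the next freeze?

Your ice is most likely too thin in the center, squeezing particles toward the rim, which is common with detergent. I'd shorten the blot to 2 to 3 seconds, keeping the force unchanged, at 4 °C and 95 to 100% humidity.

The other main possibility is that the protein prefers carbon. Check yesterday's images: particles that stop where the ice thins suggest exclusion, while coated carbon beside empty, thicker holes suggests adsorption. For adsorption, try freshly glow-discharged UltrAuFoil R1.2/1.3, or apply sample twice, blotting between, to saturate the support.

At 2.5 µL per application, I'd freeze two of your current grids at 2 and 3 seconds, two gold grids at the same times, and one carbon grid with a double application at 3 seconds. That uses 15 µL and leaves 5. Avoid reconcentrating, since you'll lose protein and concentrate the LMNG too.

Set up the blotting with matching buffer first, and screen before Monday if you can. If the centers stay empty in thicker ice, dilute the reserve to about 0.1 to 0.3 mg/mL for 2 nm continuous carbon, accepting some lost contrast. If you can't screen, freeze that backup in the same session.

Bring yesterday's grids too, because the band just inside the rim may be collectable wherever particles don't overlap.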